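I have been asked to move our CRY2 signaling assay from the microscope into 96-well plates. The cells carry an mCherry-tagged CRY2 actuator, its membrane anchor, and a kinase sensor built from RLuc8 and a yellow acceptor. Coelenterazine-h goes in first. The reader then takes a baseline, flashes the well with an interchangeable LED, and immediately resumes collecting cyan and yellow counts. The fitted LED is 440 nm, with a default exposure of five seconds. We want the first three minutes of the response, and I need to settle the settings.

I should fit a 490 nm LED and start with a single 100 ms flash. The current LED suits CRY2's absorption, but seconds of light near 440 nm can suppress RLuc8/coelenterazine-h emission for up to two minutes, which covers most of my recording. The reporter is the same whether a camera or a plate reader collects its light.

Dividing the channels will not rescue me. Fractional losses of c in cyan and y in yellow multiply the ratio by (1 − y)/(1 − c). If cyan alone fell by a tenth, I would see an apparent response of about 11%.

My setup will go in this order.

1. I will add a narrow bandpass filter so that the LED's tail near 440 nm cannot reach the wells.
2. I will inspect and focus on the cells through mCherry, to avoid activating CRY2 early.
3. I will measure irradiance at the cell layer and begin around 55 µW/cm². Dose is irradiance times duration, so 100 ms delivers 5.5 µJ/cm².
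4. I will reproduce that illumination on the microscope and find the lowest dose that reliably sends mCherry to the membrane. This establishes activation without relying on BRET.
5. I will flash wells containing substrate and sensor cells without CRY2. Their ratio should hold steady. Unlit wells cannot tell me what light does to the reporter.
6. I will plot each channel separately. A sudden cyan dip that fades within two minutes is suspicious, but real energy transfer also lowers cyan, so the sensor-only wells must decide.

If our actuator turns out to need 440 nm, I will minimize the dose, time the recovery in those control wells, and drop the affected reads.

The evidence is limited to HeLa cells, and 490 nm is not a proven optimum. A brief, weak 440 nm flash might be harmless too, which the same control would show.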